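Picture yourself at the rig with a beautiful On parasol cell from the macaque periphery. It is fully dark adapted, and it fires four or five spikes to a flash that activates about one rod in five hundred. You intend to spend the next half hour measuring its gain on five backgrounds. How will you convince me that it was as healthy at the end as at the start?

Your first instinct is probably to switch the background off and flash again. But darkness engages a nonlinearity that trims small responses, leaving gain a bit below its best. Light seems to loosen that grip afterward, even when almost no pigment bleaches. Your perfectly stable cell may now look different, and nobody knows quite how long that lasts.

So take your dark data once, before any background. Then make 0.05 isomerizations per rod per second your home base, since small responses are linear there. Go there immediately, return after each background with the same flash, and watch for lasting gain changes.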